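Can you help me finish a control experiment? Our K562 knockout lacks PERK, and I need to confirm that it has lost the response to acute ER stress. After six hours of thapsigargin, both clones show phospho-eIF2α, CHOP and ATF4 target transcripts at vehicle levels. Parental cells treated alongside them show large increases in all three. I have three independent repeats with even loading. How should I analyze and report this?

Compare drug-induced changes between knockout and parental cells directly. Normalize phospho-eIF2α to total eIF2α and the other markers to their usual references, then test the genotype-by-treatment interaction across repeats. Flat markers can mislead when the question concerns faint, chronic activation, which a strong drug control does not represent. Here the large, acute response is itself what you are testing, and the parental cells show that you can detect it. Blots and transcripts are sufficient, so report that PERK loss prevents the normal induction of these markers by thapsigargin.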